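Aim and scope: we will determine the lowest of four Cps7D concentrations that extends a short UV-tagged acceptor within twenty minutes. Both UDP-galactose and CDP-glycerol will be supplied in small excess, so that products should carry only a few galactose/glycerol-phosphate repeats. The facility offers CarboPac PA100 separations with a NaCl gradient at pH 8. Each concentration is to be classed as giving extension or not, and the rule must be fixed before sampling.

Classifying by loss of the starting peak would mark productive reactions as failures and overstate the enzyme requirement. On this column, short tagged acceptors can gain at least five complete repeats with little change in retention, because galactose shifts them earlier by about as much as glycerol-phosphate shifts them later.

The primary endpoint will therefore be acceptor-dependent product on 25% PAGE. Each enzyme concentration will have its own no-acceptor reaction, since untagged polymer made from scratch also stains and could be mistaken for extension. We will initially load 10 µl of sample mixed with 10 µl of 2 M sucrose, run each pair beside unreacted acceptor, and stain with Alcian blue/silver.

A reaction will be positive if it contains products absent from both the acceptor lane and its matched control. We will not report repeat counts, as gel resolution at one to five repeats is not established. Anion exchange will be reserved for single transfers and any later work on long polymers.

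We will adopt the lowest concentration that is positive on the gel, even if its HPLC peak has not moved.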